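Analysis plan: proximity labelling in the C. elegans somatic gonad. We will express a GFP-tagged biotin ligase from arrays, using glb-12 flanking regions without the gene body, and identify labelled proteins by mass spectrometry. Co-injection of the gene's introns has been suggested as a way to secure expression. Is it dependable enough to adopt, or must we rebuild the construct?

Without native introns, these flanks will not drive somatic gonad expression. Co-injection yields usable glb-12 lines, including for enzyme constructs. We choose it for convenience, as a rebuilt construct might perform just as well.

The linear ligase PCR product (25 ng/µL) will be injected with or without three fragments covering intron 1, introns 2–3 and intron 4 (2 ng/µL each), at matched total DNA. We will score three lines per mix, about ten animals apiece. Only lines with confirmed somatic gonad GFP will enter the proteomic analysis.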